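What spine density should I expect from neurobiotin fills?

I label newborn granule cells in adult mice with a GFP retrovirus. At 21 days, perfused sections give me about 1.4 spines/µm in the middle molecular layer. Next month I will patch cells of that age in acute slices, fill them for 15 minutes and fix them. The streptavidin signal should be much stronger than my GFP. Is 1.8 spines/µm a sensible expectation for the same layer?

I would plan on about 0.8. Multiply your matched perfused baseline by 0.56, which gives 1.4 × 0.56 = 0.78 spines/µm. The factor rests on limited data and could easily lie between 0.4 and 0.75, so allow roughly 0.55 to 1.05, and more for protocol differences.

A stronger label does help you detect spines, but these immature cells can yield far fewer after slicing and filling despite an excellent signal. Retraction of new spines is one unproven explanation. The extra spines seen in sliced CA1 belong to unpatched neurons of another type and should not guide your forecast.

Run a pilot with your 15-minute fill, a constant delay after slicing and uniform fixation. Divide its mean by 1.4 and use that factor from then on. Count unpatched GFP cells in those slices too, using the GFP channel at comparable brightness throughout. If they are low, suspect slicing or fixation. If patched cells are lower still, suspect patching or filling as well.

If you add a treatment later, express it relative to filled controls, because ratios carry across preparations better than densities do.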